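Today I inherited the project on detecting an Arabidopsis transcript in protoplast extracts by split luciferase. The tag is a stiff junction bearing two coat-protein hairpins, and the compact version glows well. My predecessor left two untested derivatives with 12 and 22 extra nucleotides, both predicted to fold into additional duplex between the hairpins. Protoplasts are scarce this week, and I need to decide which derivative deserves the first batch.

My instinct is to take the shorter one, but duplex twists as well as lengthens. Each insert provides both strands, so I have six and eleven new pairs. At 33 degrees per pair, they give about 200 and 360 degrees. The shorter tag should therefore point the enzyme fragments apart and may be dark however floppy their linkers are. The longer restores their alignment, and its extra 3 nm should merely dim it.

I will start with 22 beside the compact tag. The conversion is untested in this scaffold, so a fuller length series comes next.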